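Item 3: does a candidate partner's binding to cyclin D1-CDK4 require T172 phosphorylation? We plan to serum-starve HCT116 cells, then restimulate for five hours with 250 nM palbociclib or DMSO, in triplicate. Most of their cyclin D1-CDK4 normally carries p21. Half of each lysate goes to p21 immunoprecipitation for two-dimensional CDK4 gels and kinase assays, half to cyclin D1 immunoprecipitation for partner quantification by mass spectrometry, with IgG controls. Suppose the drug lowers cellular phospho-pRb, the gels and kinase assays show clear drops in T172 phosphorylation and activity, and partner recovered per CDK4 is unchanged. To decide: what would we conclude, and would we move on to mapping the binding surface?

The phosphorylation measurement comes from complexes caught through p21, while the partner measurement comes from complexes caught through cyclin D1. To call binding independent of T172, we need phosphorylation to have fallen in that second population. In untreated cells the two largely overlap, since most cyclin D1-CDK4 carries p21, but that tells us little about the overlap after five hours of drug.

Palbociclib occupies the ATP site and does not directly remove or block the T172 phosphate. Lower phospho-pRb therefore shows that the drug worked, and we would expect it even if CDK4 stayed fully phosphorylated. Lower kinase activity in the p21 precipitate could reflect retained drug or less active enzyme recovered. The gels are better evidence, but they speak only for the CDK4 still attached to p21.

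That matters because drug binding and p21 binding favour different conformations of the kinase, so palbociclib can change which complexes carry p21. If phosphorylated CDK4 accumulates in drug-bound, p21-free complexes, the p21 precipitate would lose its phosphorylated form while the cyclin D1 precipitate retained just as much. A partner that strictly requires T172 phosphorylation would then give exactly the unchanged recovery we are imagining. This is a risk rather than an established explanation, but nothing planned excludes it. Splitting one lysate removes culture differences, IgG controls address background, and normalizing to CDK4 corrects for yield, yet none reveals the phosphorylation state of the complexes in which we count the partner.

We could conclude only that partner recovery survives palbociclib treatment, and I would hold the mapping until we have run the two-dimensional CDK4 gels on part of the cyclin D1 precipitate itself. If the phosphorylated fraction falls substantially there while partner per CDK4 holds, and the partner is too abundant to be explained by the phosphorylated remainder, we can reasonably infer independence and map the surface. If it stays level or rises, the drug never tested the requirement, and we should compare wild-type CDK4 with T172A first.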